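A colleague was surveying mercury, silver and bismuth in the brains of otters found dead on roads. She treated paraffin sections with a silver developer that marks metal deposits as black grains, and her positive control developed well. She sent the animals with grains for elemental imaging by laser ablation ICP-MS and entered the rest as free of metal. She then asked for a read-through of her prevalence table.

The table may undercount, because the unstained animals were never mapped. Her stain, autometallography, reveals minute amounts of reactive inorganic deposits. Ablation needs more metal but responds to every chemical form, including the methylmercury that a fish eater takes in. A good positive control cannot close that gap.

She should map silver-107, mercury-201 and bismuth-209 on an untreated adjacent section from every otter. Maps should be scored blind to staining, against blanks and surrounding tissue. The table then needs four categories: both positive, ablation only, stain only and undetected. Stain-only animals still count, since their deposits may lie below the ablation limit.

Dividing ablation-only animals by all unstained animals, with a binomial interval, gives the share of misleading negatives. Limited evidence puts this near half or more in the human locus ceruleus, but that figure cannot be borrowed for otters.

Finally, a silver signal does not identify the grains. She should pretreat another section with potassium cyanide, following cyanide safety procedures, and stain again. Vanishing grains support silver, while surviving grains suggest mercury or bismuth.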